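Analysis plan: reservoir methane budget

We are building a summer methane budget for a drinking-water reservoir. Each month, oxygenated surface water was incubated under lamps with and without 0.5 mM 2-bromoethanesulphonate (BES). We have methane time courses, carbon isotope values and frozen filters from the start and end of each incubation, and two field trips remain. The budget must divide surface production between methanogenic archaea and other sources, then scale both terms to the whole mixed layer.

Measure the methanogens directly before assigning them any share of the budget. Quantify mcrA and methanogen 16S rRNA genes and transcripts on the initial and final filters, especially those from unamended bottles, and record detection limits.

Subtraction cannot supply this share, because BES can itself stimulate methane production in oxygenated water, sometimes many-fold and without detectable methanogen activity. The bottles measure:

control rate − BES rate = eM − S

Here M is methanogenic production, e is the fraction inhibited, and S is the extra net production BES causes elsewhere. Equal rates could conceal substantial methanogenesis even if inhibition is complete, and scaling up would carry that error into the whole budget.

The remaining steps are as follows.

1. On both trips, incubate control and BES bottles in light and darkness. Add a high-light treatment at about 500 µmol photons per square metre per second, plus sterile-filtered water with and without BES to reveal abiotic production.

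2. Sacrifice triplicates several times within the first day, monitoring oxygen. Compare slopes with two-sided tests, fitting longer runs piecewise.

3. Normalize transcripts to recA for phnJ (methylphosphonate cleavage), pmoA (methane oxidation) and the pigment synthesis reductases DPOR and COR. Higher DPOR and COR under BES signal effects on other organisms. Similar methane increases under BES and high light suggest phototrophs, although that mechanism rests on correlation and light also inhibits oxidation.

4. Where oxidation is negligible, calculate δsource = (Cfinal × δfinal − Cinitial × δinitial) / (Cfinal − Cinitial), with C the methane concentration and δ its carbon isotope value. Stimulated methane can fall below −55‰, so light values do not identify archaea.

5. Evaluate each month separately, without a fixed correction. Enter methanogens as minor if sensitive assays find none. Expression together with a decrease under BES supports a contribution of unknown size. Otherwise, leave the source unresolved. Scale up the control rate as total net production and list the BES effect separately.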